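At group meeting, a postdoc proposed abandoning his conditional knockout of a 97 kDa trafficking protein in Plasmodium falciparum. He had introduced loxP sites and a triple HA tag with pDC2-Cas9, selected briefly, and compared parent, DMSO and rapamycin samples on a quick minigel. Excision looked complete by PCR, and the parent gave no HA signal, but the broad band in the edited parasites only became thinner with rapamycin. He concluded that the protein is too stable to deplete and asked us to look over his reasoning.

An anti-HA blot reports every HA-bearing protein in the lysate, and in pDC2-edited parasites that can include Cas9. The tagged nuclease may outlast selection, appearing at roughly 168 kDa and sometimes at roughly 95 kDa. His broad band could therefore be a doublet that has lost its upper half. The untransfected parent cannot distinguish this from a stable target.

Before discarding anything, he should verify the tag in his plasmid file and borrow a line that makes the same Cas9 as its sole HA protein. He should run it with his three samples, all at one stage, until the 90–100 kDa region is well spread. The uncropped image must show full-length Cas9 in the borrowed line.

If an upper band is absent from both controls and vanishes with rapamycin, the knockout works. A lower, unchanging band matching the borrowed line should be omitted from his calculation. Calling it a Cas9 fragment remains an inference with little evidence behind it, so an unresolved doublet calls for an antibody against the trafficking protein itself.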